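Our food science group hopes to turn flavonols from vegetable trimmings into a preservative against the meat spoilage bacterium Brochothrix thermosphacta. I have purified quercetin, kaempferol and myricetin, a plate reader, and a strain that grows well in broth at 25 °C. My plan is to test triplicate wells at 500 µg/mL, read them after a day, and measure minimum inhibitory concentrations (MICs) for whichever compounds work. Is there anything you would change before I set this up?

Replace the single dose with a halving series from 512 down to 8 µg/mL for each compound. With Staphylococcus aureus, some flavonols work across only a dilution or two, and bacteria grow again at two to four times the MIC. If yours behave similarly, all three replicates could grow and you would wrongly report "MIC > 500." Include the high doses anyway, since some compounds need them, and myricetin can kill S. aureus there without regrowth.

Use the same solvent level everywhere and prepare uninoculated blanks at each dose. For every well, work out percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Follow up anything reaching about 50%, even when stronger wells fail.

For the MIC, extend the series to 2 µg/mL, or lower if that well is inhibited. Give the lowest dose that repeatedly prevents growth, and list higher doses that permit it.

Even the S. aureus findings vary between labs, and they may not carry over to Brochothrix. Check any reversal on a fresh plate, logging OD600 hourly for 24 hours.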